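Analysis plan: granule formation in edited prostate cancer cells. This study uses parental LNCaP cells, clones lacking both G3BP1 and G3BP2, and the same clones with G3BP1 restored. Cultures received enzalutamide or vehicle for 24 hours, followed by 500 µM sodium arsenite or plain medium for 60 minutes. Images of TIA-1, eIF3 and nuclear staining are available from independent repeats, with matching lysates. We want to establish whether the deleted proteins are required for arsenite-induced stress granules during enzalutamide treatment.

We first considered whether the arsenite dose suits the question. High doses mislead when the target is a supporting factor such as the androgen receptor. Its knockdown only delays assembly, so it must be examined under enzalutamide plus about 20 µM arsenite at 30–60 minutes. The difference fades by about 75 minutes and is lost above roughly 100 µM.

Our targets, however, are G3BP1 and G3BP2, which together are essential nucleators of arsenite-induced granules. Strong arsenite stress does not bypass their absence. The conventional dose and single endpoint are therefore appropriate, and we will analyze the existing images as follows.

1. We will confirm loss of both proteins, and restoration of G3BP1, by immunoblot. Either protein can support assembly, so clones retaining one will be excluded.

2. We will define granules as cytoplasmic foci containing both TIA-1 and eIF3. These markers allow scoring without relying on the deleted proteins.

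3. We will set size and intensity thresholds using stressed and unstressed parental cells, then apply them unchanged to coded images.

4. For each well, we will divide the number of granule-positive cells by the number scored. Wells will be averaged within each independent repeat, which is the unit of analysis.

5. We will accept a repeat if parental cells respond strongly to arsenite and remain at background without it.

6. The primary comparison will be knockout against parental cells under enzalutamide plus arsenite, reported as a difference in percentages with a 95% confidence interval. The vehicle comparison will show whether any requirement also holds without the drug.

7. We will compare each rescued clone with its knockout counterpart to distinguish loss of G3BP from unrelated clonal changes.

If granules are largely absent from the knockouts and return with G3BP1, we will conclude that G3BP is required under these conditions. No low-dose calibration is needed for that conclusion.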